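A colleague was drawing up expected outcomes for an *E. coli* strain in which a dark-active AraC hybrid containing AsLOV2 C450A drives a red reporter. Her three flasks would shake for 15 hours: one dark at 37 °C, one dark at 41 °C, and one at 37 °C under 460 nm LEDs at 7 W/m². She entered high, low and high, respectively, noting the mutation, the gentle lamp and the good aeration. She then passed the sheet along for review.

The third entry should read low. Her reasoning leaves out how long the lamp stays on. Multiplying 7 W/m² by 54,000 seconds gives about 380 kJ/m², comparable to the 350 kJ/m² that suffices to turn off C450A hybrids overnight. The mutation eliminates the cysteine adduct, yet the flavin still absorbs blue light. Photoreduction is the likely, though unconfirmed, route to the off conformation, and shaking does not guarantee protection.

Her two dark predictions are reasonable. Since heat and light both inactivate the hybrid, she can use the thermal response as a rough guide and pencil in at least tenfold repression for the illuminated flask.

To test this, she should add unmodified AraC and a strain without AraC to every condition, and confirm that the LEDs do not warm the medium. Fold repression is fluorescence per unit density in the dark at 37 °C divided by the same quantity after treatment. The revised prediction holds if the lit hybrid approaches the strain without AraC while unmodified AraC keeps the reporter high.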